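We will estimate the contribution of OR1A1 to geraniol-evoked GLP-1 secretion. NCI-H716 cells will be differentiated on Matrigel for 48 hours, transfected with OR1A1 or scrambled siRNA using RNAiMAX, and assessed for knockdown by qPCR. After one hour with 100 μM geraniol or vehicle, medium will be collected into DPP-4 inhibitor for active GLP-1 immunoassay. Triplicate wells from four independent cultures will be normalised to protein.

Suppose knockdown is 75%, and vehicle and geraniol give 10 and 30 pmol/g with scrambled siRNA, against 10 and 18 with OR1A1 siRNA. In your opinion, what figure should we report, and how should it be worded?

First we subtract basal secretion, since we want the part that geraniol evokes. With scrambled siRNA, that is 30 minus 10, or 20 pmol/g. With OR1A1 siRNA, it is 18 minus 10, or 8 pmol/g. We have lost 12 of 20, which is 60%. Comparing 18 directly with 30 gives 40%, but that includes secretion that happens without geraniol.

Next we consider the incomplete knockdown. It is tempting to divide 60% by 75% and credit the receptor with 80%, but that assumes protein follows mRNA and secretion follows protein proportionally. Slow receptor turnover or spare receptors would break that assumption. The remaining 8 pmol/g could come from residual OR1A1, another pathway or both. This leaves the measured reduction intact, although the receptor's full contribution may be larger.

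Could the siRNA simply have made the cells worse at secreting? It would need to remove more than half of the evoked response while leaving basal release per unit protein at exactly 10. General toxicity is unlikely to do that, and the scrambled arm controls for RNAiMAX exposure. A sequence-specific off-target effect on stimulated release remains possible, and a second siRNA would strengthen the attribution, but nothing here favours it over the intended effect.

We should report 60%, with a confidence interval calculated across the four independent cultures. We could write: “OR1A1 siRNA, which lowered OR1A1 mRNA by 75%, reduced active GLP-1 secretion evoked by 100 μM geraniol by 60% relative to scrambled siRNA, from 20 to 8 pmol/g protein above vehicle, without changing basal secretion. This supports OR1A1 mediating a substantial part of the response in NCI-H716 cells. Because knockdown was partial, the figure may underestimate its contribution, and the remaining response is not necessarily independent of OR1A1.”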